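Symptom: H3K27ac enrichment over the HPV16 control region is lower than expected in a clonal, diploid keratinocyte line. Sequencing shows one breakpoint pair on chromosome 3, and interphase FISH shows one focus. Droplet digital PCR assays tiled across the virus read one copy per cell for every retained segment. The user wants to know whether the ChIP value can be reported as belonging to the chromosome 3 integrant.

Diagnosis: Viral ChIP enrichment averages over every viral copy in the cell. In multicopy lines, a silent virus-only array can escape both junction mapping and interphase FISH while diluting the signal from an active site. Such lines need a single-cutter Southern blot and fiber-FISH before copies are assigned. Here, digital PCR finds only one copy in the whole cell, and the mapped integrant accounts for it. Nothing is left to form another array, so analyze it as an ordinary locus.

Procedure:

1. Align ChIP and input reads to a reference containing both the host genome and HPV16. Apply the same duplicate and mapping-quality filters to each library.

2. Restrict the analysis to viral sequence that the integrant retains. Deleted segments have no meaningful enrichment value.

3. Count reads over the control region and divide each count by its library's total mapped reads. Enrichment is the normalized ChIP count divided by the normalized input count. Input already accounts for copy number, so make no further correction.

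4. Calculate the same ratio at known active host promoters and at inactive regions. If the active promoters are also weak, check the antibody, fixation and shearing, and repeat the immunoprecipitation.

5. Inspect the raw counts. A single-copy target yields relatively few reads, so widen the window or sequence further if the ratio rests on only a handful.

6. View the adjacent host DNA and any junction-spanning fragments to see whether acetylation extends across the insertion boundaries. Reads lying wholly in the flank also come from the chromosome without the insertion.

7. Confirm that biological replicates agree.

Resolution: If the controls and replicates are sound, report the value as the enrichment of the chromosome 3 integrant, even though it is modest. Cite the digital PCR result as the basis for that assignment.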